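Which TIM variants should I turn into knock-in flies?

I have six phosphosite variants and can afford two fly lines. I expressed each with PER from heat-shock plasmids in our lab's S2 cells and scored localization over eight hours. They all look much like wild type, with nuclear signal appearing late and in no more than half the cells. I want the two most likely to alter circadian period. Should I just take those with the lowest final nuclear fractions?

Rerun wild type with and without co-transfected full-length importin α1 before choosing. TIM needs this receptor to bring PER into the nucleus, and some S2 sublines seem to make too little, although the evidence is limited. A shared bottleneck could make different variants look alike.

If supplementation advances or increases entry, rank the variants by onset and plateau using a fixed importin dose. Keep matched empty-vector wells, because excess importin might conceal mild defects. Importin supply does not appear to limit period in flies, so your present ranking could select the wrong lines.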